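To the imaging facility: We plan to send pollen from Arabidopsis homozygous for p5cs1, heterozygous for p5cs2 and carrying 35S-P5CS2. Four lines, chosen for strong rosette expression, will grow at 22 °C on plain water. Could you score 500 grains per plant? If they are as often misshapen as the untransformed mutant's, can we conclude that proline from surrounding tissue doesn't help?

We can score them, but your evidence that the source works will predate the tissue we examine. A negative result says little when the treatment may have stopped before it was needed. Here, 35S-driven P5CS can apparently go silent around flowering, leaving proline at mutant levels. You could be rejecting rescue without having offered the pollen anything.

Keep such lines, because mild salt can bring floral proline back without evidently adding to the pollen defects. Water with 100 mM NaCl twice weekly from the start of flowering to the end, and include salted and unsalted wild type, mutant and transgenics. The effect is unexplained and thinly documented, so assay at least three inflorescence samples per group. Once salted transgenics clearly exceed salted mutants and approach unstressed wild type, send us flowers that developed during treatment.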